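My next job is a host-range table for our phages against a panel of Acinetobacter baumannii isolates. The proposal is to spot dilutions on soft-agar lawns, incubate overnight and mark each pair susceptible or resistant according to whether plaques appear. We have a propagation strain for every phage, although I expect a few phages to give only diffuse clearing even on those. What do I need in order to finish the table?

Every "resistant" here would rest on missing plaques. In A. baumannii, some phages reproduce in liquid on isolates where they never plaque, so I need a broth test for those entries.

First I must find each phage an indicator, a strain that gives countable plaques. The propagation strain won't always do, and without an indicator a negative tells me nothing.

Then I'll put 60 µl of overnight isolate into 6 ml LB with 10^4 plaque-forming units/ml, three tubes per pair. My controls will be phage only, isolate only and phage on a known host. Everything gets three days at 37°C and 180 rpm, with daily 1:100 transfers, before I filter and titrate on the indicator.

Dilution alone leaves roughly one infectious particle per ml at most. If I find far more than that and the phage-only tube, with no plaques from the isolate alone, I have replication, though I can't infer suppressed growth. Many pairs will stay negative. I'll accept plaque-forming pairs directly and write "no infection detected" only where the phage disappears while flourishing on its known host.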